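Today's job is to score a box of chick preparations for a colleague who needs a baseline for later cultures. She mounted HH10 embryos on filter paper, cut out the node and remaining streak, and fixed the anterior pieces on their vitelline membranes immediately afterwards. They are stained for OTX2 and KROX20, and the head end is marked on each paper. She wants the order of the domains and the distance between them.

Can I trust position in a piece with its node cut out? I would worry if an early neural plate had been split and then cultured loosely with the slot open. Its halves could collide and protrude backwards, carrying OTX2 behind KROX20. That takes hours of growth, however, and these pieces were fixed straight after cutting. Closing the wound and burning a barrier would have served no purpose. I will orient each by its mark, record the order, and measure from the rear of OTX2 to the first KROX20 stripe.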